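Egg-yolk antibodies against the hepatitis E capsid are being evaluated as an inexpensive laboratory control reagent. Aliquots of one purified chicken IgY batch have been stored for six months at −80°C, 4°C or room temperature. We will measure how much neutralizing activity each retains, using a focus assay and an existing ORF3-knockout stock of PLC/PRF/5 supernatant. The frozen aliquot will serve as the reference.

Hepatitis E particles shed by PLC/PRF/5 cells remain quasi-enveloped when ORF3 is absent. Intact and degraded IgY would both fail to reach the capsid, concealing any storage loss.

All comparisons will consequently use one stripped preparation. Clarified stock will receive sodium deoxycholate to 1% for 2 hours at 37°C, followed by 50 kDa polyethersulfone ultrafiltration at about 3,300 × g for 10 minutes. The retained virus will be buffer-exchanged if a matching blank proves toxic, and then titrated by foci.

The evidence is limited to a few animal sera, so we will first test frozen IgY, nonimmune IgY and known control sera against stripped and mock-treated virus. Graded neutralization appearing only after stripping, together with increased density in iodixanol, will confirm that the capsid has been uncovered.

Initial conditions will be fourfold dilutions, roughly 100 focus-forming units and 1 hour at 37°C. Retained activity will equal each aliquot's reciprocal 50% titer divided by that of the frozen reference. Conclusions will apply only to activity against exposed capsid.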